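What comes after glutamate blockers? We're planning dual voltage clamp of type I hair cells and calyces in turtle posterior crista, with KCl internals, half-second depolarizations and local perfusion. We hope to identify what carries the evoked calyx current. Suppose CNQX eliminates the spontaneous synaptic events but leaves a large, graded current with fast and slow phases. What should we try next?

Best answer: Poor drug access would be the usual suspect, but losing the spontaneous events shows that CNQX arrives.

Consider instead that you're passing current through a salt-filled tip almost touching the follower cell. An unsealed tip can change the ions around that cell directly, and a response that bypasses the synapse will survive synaptic blockers.

In young mouse cristae, losing the hair cell seal produces just such time-locked currents, probably because depolarization drives pipette K+ onto the calyx. I'd suspect the same is possible in turtle, where you might mistake it for nonquantal transmission.

Before buying another drug, open the raw hair cell traces for those sweeps. An intact cell should show voltage-gated currents, tails and membrane capacity transients, so include ±10 mV steps near −100 mV in every block. A failed electrode should behave like a plain resistor. Also step the calyx by +10 mV. A relaxation time constant matching the evoked one supports the artifact, as do equal on and off jumps in the evoked current. Pursue the mechanism only in pairs whose hair cell is demonstrably still there.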